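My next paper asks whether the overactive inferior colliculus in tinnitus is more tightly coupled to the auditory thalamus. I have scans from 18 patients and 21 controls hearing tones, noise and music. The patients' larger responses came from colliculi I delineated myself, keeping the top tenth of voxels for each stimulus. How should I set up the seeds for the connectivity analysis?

The natural move is to reuse those peak voxels as seeds. However, they may differ between stimuli, and the overactivity itself is still provisional. Such an increase can fade away with a shared template and one voxel set, apparently mostly because of the delineation, which can influence patients disproportionately.

Settle that premise first. Prepare blinded hand masks and an atlas mask, naming one as primary. In each, measure percent signal change from stimulus-specific top tenths, from the top tenth on one F-test across all stimuli, and from all voxels. Using the same participants and model, estimate group differences with confidence intervals, changing only the mask before changing selection. Then test hand-minus-atlas amplitudes between groups. If the answers conflict, inspect volumes, alignment, temporal signal-to-noise and stray voxels.

Call the nucleus overactive only if both masks give a comparable increase. For coupling, extract the seed time course from the fixed F-selected voxels and run your model with each mask. Support for this concern is narrow and comes from amplitudes, so that repeat is how you will learn whether connectivity is affected too.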